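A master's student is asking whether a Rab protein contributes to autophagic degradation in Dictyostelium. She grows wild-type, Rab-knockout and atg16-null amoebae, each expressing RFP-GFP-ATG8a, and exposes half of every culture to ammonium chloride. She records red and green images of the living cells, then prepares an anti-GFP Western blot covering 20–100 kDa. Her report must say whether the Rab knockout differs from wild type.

The tag contains RFP as well as GFP, and the two can survive in the lysosome as a single fragment.

**Question 1. Which band should she treat as the degradation product?**

She should expect RFP-GFP, at roughly 54 kDa. The 27 kDa GFP band familiar from single-tag reporters may be missing even in wild type. Scoring it would then make healthy and defective strains look equally inactive.

**Question 2. How should she compare the strains?**

After background subtraction, she divides the 54 kDa signal by the sum of that signal and the uncleaved reporter signal at roughly 70 kDa. A smaller fraction than in wild type under the same treatment suggests reduced degradation. Free GFP joins both parts of the fraction only if it appears and proves dependent on autophagy.

**Question 3. How can she check that this reading suits her construct?**

Other linkers or treatments may give different fragments, so she should confirm that the band reacts with anti-RFP and fades without ATG16. In her images, red-only puncta divided by red-only plus yellow puncta should shift in the same direction as the blot.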